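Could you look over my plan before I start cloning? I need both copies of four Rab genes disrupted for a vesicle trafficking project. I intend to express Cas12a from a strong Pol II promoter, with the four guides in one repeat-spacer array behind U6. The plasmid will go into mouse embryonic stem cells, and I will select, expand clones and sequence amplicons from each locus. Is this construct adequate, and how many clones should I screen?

Go ahead with the array as drawn. Compact arrays become a concern in stably transformed rice, where they can yield few fully biallelic plants. There I would use a dedicated Pol II cassette with ribozymes around each crRNA. You are working in mouse cells, and compact arrays processed by Cas12a itself work in mammalian cells, so you have no reason to rebuild.

Sequence the plasmid, transfect and select as usual. Results with guide layouts are mixed from lab to lab, so check editing at all four loci in the selected pool before picking colonies. If one locus trails badly, try another spacer for it.

Next, genotype a first batch of clones, marking each locus as wild type, monoallelic, biallelic or mixed. Subclone any promising mixed colonies. Take the fraction biallelic at all four loci as f, and screen at least ln(0.05)/ln(1-f) clones for a 95% chance of finding one. An f of 0.1, for example, would call for 29. Pick extra so that your trafficking assays can use several independent clones.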